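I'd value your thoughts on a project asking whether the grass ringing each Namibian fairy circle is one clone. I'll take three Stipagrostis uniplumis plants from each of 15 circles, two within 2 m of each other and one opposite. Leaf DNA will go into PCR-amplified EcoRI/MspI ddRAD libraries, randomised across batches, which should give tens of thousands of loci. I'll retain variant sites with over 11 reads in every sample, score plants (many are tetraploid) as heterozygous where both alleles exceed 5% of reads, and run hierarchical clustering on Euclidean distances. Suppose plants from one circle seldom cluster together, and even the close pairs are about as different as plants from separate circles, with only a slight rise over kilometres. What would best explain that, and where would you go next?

I'd expect members of one clone to be nearly identical, so I first wonder whether scoring errors could hide that. At 12 reads, one erroneous read passes the 5% threshold, while a tetraploid's single-copy allele is missed about 3% of the time, and more with PCR duplication. However, requiring that depth in every sample means most calls will be deeper. I'd roughly expect errors at a few percent of variant sites, against real differences at tens of percent between unrelated plants. To erase the clonal signal, error would have to swamp those differences, which is unlikely. Randomised batches also make the geographical trend hard to explain technically.

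Could collapsing tetraploid dosage mislead me? It distorts distances, but identical genotypes still receive the same scores, so it wouldn't make clonemates look unrelated.

I also consider whether three plants could miss clones. They could miss small patches, but a single clone forming the ring would include all three, and extensive local spread should show in the close pairs.

I'd conclude that the rings consist of multiple genetic individuals recruited from sexually produced seed, with wind dispersal of pollen and plumed seeds explaining the weak rise over kilometres. The ring shape therefore isn't the outline of one expanding clone. Next I'd sequence duplicate extractions from a few tufts to establish the same-genotype distance, check ploidy and sample a few rings densely. Then I'd test what favours establishment at the edge, following seedling survival, soil moisture and termite activity across circles.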